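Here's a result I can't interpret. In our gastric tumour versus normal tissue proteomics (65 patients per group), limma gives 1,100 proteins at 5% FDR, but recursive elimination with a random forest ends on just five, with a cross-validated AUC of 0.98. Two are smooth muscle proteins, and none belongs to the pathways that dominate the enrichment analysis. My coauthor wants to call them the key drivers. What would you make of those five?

I'd read them as five proteins sufficient to tell your tumour samples from your normal ones, quite possibly through tissue composition. Nothing in this analysis shows that they drive the cancer.

The two results don't conflict. Limma finds everything that differs, whereas recursive elimination discards whatever adds no further prediction. With 1,100 altered proteins, many small sets will classify about equally well, and an important pathway can vanish because its correlated members share importance and substitute for each other. When groups separate this easily, AUC may never register that loss, so inspect the earlier elimination rounds too. This doesn't happen in every dataset, so plot AUC against list size and see whether your pathway proteins drop out while it stays flat.

The smooth muscle pair makes me suspect sampling. Full-thickness normal stomach contains plenty of muscle, which tumour blocks may have less of, so lower levels in tumour would fit that. If they're higher, think of tumour invading the muscle layer, or myofibroblast-rich stroma, compared against mucosa-only normals. The quickest check is to see whether other muscle markers, such as desmin, calponin 1 and MYH11, move with them. Then ask a pathologist to score tumour, muscle and stroma on matching sections, and see whether the differences survive adjustment for muscle and stromal content. Without slides, a marker-based muscle score is a reasonable substitute.

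I'd also check the 0.98. It's plausible for tumour versus normal, but optimistic if elimination was run on all samples before cross-validation. Selection, including the choice of when to stop, must be repeated inside each training fold, and if the tissues are paired, each patient's samples belong in the same fold, with patient also in the limma design. Next, repeat the selection on 100 resamples and count how often each protein returns, then remove all five and rerun. If another handful reaches a similar AUC, as I'd expect, that should persuade your coauthor.

For the paper, call them a candidate five-protein classifier, test them in an independent gastric dataset, and base the biology on limma and enrichment, with the same composition check. Immunohistochemistry would show which cells express them, while calling any a driver would take knockdown or overexpression experiments.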